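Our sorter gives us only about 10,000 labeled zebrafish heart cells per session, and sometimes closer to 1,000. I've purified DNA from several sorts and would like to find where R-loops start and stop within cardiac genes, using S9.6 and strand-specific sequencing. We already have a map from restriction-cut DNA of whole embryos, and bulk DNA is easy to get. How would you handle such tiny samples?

An S9.6 peak ends where the captured DNA was cut, so it reveals an R-loop's boundary only if the cut falls at the junction and the hybrid survives. This is as true for sorted cells as for bulk tissue, and a miniature restriction digest would mainly map restriction sites.

Build the experiment around mung bean nuclease, which clears the displaced strand and opens the junctions with little harm to hybrids. Resist trying S1 as a quicker alternative. At matching doses it gives poorer enrichment and less trustworthy stranded maps, and even minutes of exposure can leave ends in the wrong place. Whether tuning could fix that remains open.

First, rehearse on bulk DNA diluted to your sorted amounts. The standard reaction is 5 U in 100 µl at 37 °C overnight, but for scarce material, stop at two hours. The dose was worked out for Arabidopsis DNA and TaKaRa enzyme, so try amounts on either side and take the one giving crisp edges without sacrificing established peaks.

Then digest the sorted samples that way, purify by phenol-chloroform, and shear to around 250 bp by sonication. Attach the first adapter before adding S9.6, immunoprecipitate, and carry out the extension on the beads. Finish the single-stranded DNA library and sequence. Shearing creates random ends, so accept only boundaries where many reads begin together.

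Pool the small sorts if possible. DNA from 10,000 cells should show signal at nearly all peaks, but expect to miss roughly a third with 1,000 and over half with 100.

Use bulk DNA for two parallel controls. RNase H beforehand should wipe out enrichment. Against a restriction library, nuclease peaks should keep their loci and strands, usually shrink, and end within 5 bp of restriction sites far less often. Also expose 10 ng of a synthetic half R-loop to 20 U for ten minutes at 37 °C, immunoprecipitate it, and confirm that sequencing reads begin at the designed junction.

Your edges will be antibody-dependent averages over cells, and the case for near-nucleotide precision is still thin, resting on a single synthetic construct.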